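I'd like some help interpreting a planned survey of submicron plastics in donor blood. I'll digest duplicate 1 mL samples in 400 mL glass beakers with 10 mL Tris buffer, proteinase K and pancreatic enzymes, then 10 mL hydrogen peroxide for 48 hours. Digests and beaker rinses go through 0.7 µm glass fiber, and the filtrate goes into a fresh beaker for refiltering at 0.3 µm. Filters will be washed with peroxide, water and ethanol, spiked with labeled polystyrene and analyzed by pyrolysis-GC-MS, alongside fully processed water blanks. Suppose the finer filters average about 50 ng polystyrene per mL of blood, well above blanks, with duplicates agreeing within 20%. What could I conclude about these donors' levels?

The labeled polystyrene goes on after filtration, so it corrects for pyrolysis and detection but says nothing about what was lost beforehand. Those losses could be large. You have only about 50 ng per sample, spending two days in a large beaker, then passing through a filter and a second beaker. Submicron particles adhere to glass and dry onto walls, and rinsing recovers them only partly. Glass fiber is also a depth filter with a nominal rating. The 0.7 µm filter will trap some smaller particles, especially if aggregated or loaded with digest residue, while much of the material below 0.3 µm may pass through both.

All of these losses lower the result, and together they could plausibly do so severalfold. Blanks reveal added contamination but cannot reveal loss, and duplicates can agree within 20% while both lose most of their particles.

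You can conclude that the finer filters recovered about 50 ng of polystyrene per mL of blood. After blank subtraction, that is a lower bound on the donors' average level. It does not establish their actual submicron concentration or a sharply defined 0.3–0.7 µm fraction.

To get closer, spike whole blood before digestion with distinguishably labeled polystyrene particles of several sizes, at similar mass. Measure them on both filters, in the final filtrate and in solvent rinses of the beakers. Smaller vessels and fewer transfers should improve recovery.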